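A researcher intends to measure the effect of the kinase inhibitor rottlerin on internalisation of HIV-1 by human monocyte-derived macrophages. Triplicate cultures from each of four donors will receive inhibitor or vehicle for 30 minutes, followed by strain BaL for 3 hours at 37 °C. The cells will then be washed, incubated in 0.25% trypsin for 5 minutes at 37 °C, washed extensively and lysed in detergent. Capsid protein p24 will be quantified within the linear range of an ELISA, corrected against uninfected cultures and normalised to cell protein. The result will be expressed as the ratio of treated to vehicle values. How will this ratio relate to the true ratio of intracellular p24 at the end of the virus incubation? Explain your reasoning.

The lysate contains internalised p24 plus any surface virus that survives stripping. If that residue is similar in both arms, it pulls the ratio towards one, so its size relative to the internal pool is what matters.

Trypsin at 0.25% is about 2.5 mg/ml, or roughly 100 μM, whereas the viral envelope and cellular proteins holding virions in place are present at far lower concentrations. The enzyme will not run out, and the preceding wash removes serum inhibitors. Five minutes at 37 °C, followed by extensive washing, should remove most exposed virus. Meanwhile, macrophages have had three hours of vigorous endocytosis in which to build an internal pool.

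As a rough illustration, if surface and internal pools start equal in vehicle cultures and stripping removes 95%, a true ratio of 0.30 reads as 0.35/1.05, or 0.33. Hiding such a block would require the residue to rival or exceed the internal pool, which is unlikely even allowing for some virus sheltered in membrane folds.

Uptake and degradation continue during trypsinisation, but five minutes is only about 3% of the incubation. New p24 production takes a day or so and contributes nothing. Any cells lost during washing take both p24 and protein with them, so normalisation largely corrects for that.

The measured ratio should therefore closely track the true ratio of intracellular p24, with at most a small bias towards one. It describes total internalised capsid, including virus in endosomes, rather than productive entry alone.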